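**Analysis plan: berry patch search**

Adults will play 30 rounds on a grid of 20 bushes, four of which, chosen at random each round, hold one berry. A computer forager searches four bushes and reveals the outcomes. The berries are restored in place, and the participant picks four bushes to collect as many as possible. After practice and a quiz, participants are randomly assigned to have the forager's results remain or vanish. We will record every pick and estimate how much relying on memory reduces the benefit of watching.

A quick comparison of means would label the whole shortfall as forgetting, even if it came from a few people who remembered every bush. Removing a demonstration can lead a minority to replay it, empty bushes included, despite practice and good quiz scores. Our interpretation will therefore rest chiefly on step 4.

1. Both conditions will receive six demonstrations at each level from zero to four berries. The poor ones expose copying best.

2. We will count berry bushes omitted (M) and empty bushes repeated (F), and plot each person's two rates to look for a separate cluster.

3. We will flag rounds matching all four demonstrated bushes, except after four berries, when matching is optimal. We will also flag rounds sharing no bush with the demonstration, except after zero berries.

4. Anyone with the same flag on at least 12 of their 24 eligible rounds will be classed as a habitual copier or avoider. We will compare prevalence between conditions, inspect the distribution, and repeat with cutoffs of 8 and 16.

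5. Someone recalling only the h berries and guessing the rest matches exactly with probability 1/C(20−h, 4−h), where C counts combinations. For two berries this is 1/153. We will compare observed copying with these values.

6. We will plot errors against h. Copying produces most errors at zero and none at four, while forgotten berries cause omissions even at four.

7. Expected berries lost will be (1−p)M + pF, where p = (4−h)/16 is the chance that an unsearched bush pays. We will report the condition gap for the full sample, then for copiers and the remainder. A gap that mostly closes without copiers points to that subgroup. The breakdown is descriptive, because condition affects who copies.

Finally, we will test location and outcome recall separately and ask what participants were attempting. Picks alone cannot tell us whether copiers assumed a recall test, saved effort or lost track of which bushes paid.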